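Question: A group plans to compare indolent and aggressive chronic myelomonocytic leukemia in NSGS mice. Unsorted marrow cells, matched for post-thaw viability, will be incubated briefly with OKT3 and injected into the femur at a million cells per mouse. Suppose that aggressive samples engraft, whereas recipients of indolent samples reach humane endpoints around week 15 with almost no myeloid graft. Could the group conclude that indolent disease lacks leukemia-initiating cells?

Model answer: Unequal freezing damage is an unlikely explanation, since viability is matched. The weak point is that an unwanted population is bound by antibody, without being removed, and then introduced into a niche. If elimination depends on the host, it is probably less efficient there than in the circulation, although this has not been tested. A fast-growing graft may suppress whatever escapes, whereas a slow one leaves it room.

Donor T cells could therefore cause graft-versus-host disease selectively in the indolent group, ending observation before its leukemia emerges. The comparison would exaggerate the difference in initiating ability, and healthy T-cell control in the aggressive group would offer no reassurance. The conclusion is not justified.

In poorly engrafting, unsorted AML, OKT3 pretreatment can fail after injection into bone or ossicles despite working intravenously. Laboratories have had mixed results, and in this related leukemia the effect can only be suspected. The group should check by staining blood and marrow for human CD3 alongside CD45, CD33 and CD14, with 1% T cells indicating expansion.

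If OKT3 remains the only T-cell control, both groups should receive cells intravenously, after 15–30 minutes with 1 µg per million cells and no wash. AML colonizes humanized ossicles about as well by this route without irradiation, but homing of these samples needs a pilot. If femoral injection is indispensable, T cells should first be physically depleted from every sample.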